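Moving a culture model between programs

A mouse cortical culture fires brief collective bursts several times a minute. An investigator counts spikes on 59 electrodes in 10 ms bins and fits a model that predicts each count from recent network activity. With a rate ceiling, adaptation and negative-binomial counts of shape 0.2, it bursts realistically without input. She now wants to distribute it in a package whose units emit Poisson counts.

Ship the count distribution together with the weights. For each electrode in each bin, draw an independent g from Gamma(shape r, scale 1/r), then sample Poisson(gλ), where λ is the predicted mean and r is 0.2. This recovers the negative binomial exactly.

One might expect plain Poisson sampling merely to remove the fluctuations that trigger bursts. However, the variance is λ + λ²/r, so the excess lies mainly within bursts. At λ = 1, about 70% of bins are empty, against 37% under Poisson. Near the rate ceiling, unusually large counts contribute little further excitation, whereas consecutive zeros can break the feedback. The noise thus seems chiefly to terminate bursts.

With unchanged weights, therefore, expect Poisson bursts to stay frequent and grow longer. Very sparse bursting is the expected result of refitting under Poisson, which apparently yields couplings unable to sustain high activity.

Support for these expectations is qualitative and limited to one preparation. Measure the effect in your own model by running both samplers freely and comparing burst durations and intervals.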